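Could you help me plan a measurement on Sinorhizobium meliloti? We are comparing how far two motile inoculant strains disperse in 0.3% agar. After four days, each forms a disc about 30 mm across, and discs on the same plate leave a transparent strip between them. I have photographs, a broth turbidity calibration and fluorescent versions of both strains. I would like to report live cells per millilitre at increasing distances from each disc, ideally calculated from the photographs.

A quick calculation from the photographs could make well-populated agar look almost empty. Thin, hazy agar can conceal many cells, and swimmers may advance beyond the visible growth. With Bradyrhizobium diazoefficiens, one should expect roughly 10⁷ CFU/ml at 4 mm outside a colony and 10⁸ between colonies, so extending an exponential decline from a broth threshold can undershoot about 100-fold. Those values rest on one strain and do not establish yours. You need direct counts.

1. Run a pilot for each strain, sampling outward far enough to reach the detection limit. A single distance cannot reveal the shape or reach of the population.
2. Prepare an uninoculated plate as your blank, since any part of a test plate may contain cells.
3. With fresh tips, collect the farthest position first and work inward through several measured distances, the edge and the centre. Sample the strip separately.
4. Put 100 µl of each agar sample into 900 µl of sterile diluent. Vortex for 30 seconds, shake for 10 minutes and vortex once more.
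5. Plate three 20 µl drops at each total dilution from 10⁻² to 10⁻⁶, continuing to 10⁻⁸ for cloudy samples. Keep this whole range until the pilot justifies trimming it.
6. Count when colonies are distinct, checking daily because your species grows faster than Bradyrhizobium, which needs about five days.
7. Calculate CFU/ml as mean colonies per drop divided by (0.02 ml × total dilution), including the first tenfold step.

If distant samples give high counts, look for your fluorescent cells in that agar before suspecting carryover. Before calling the strip a killing zone, apply live/dead staining and move some into fresh medium to test for outgrowth, because its cells may be alive but held back from growing and swimming. Compare your strains using the measured profiles.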